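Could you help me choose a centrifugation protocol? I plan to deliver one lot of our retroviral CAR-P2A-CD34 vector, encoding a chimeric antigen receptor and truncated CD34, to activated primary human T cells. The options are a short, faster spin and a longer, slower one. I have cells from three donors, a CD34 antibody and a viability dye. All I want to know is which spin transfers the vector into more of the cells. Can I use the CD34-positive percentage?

Both arms receive the same vector, and your endpoint is gene transfer. That is exactly what CD34 reports, so the percentage is the right readout.

The marker can mislead when it is used to compare receptor designs. In retrovirally transduced primary human T cells, one CD8-hinge CAR linked to P2A-CD34 gives plenty of CD34-positive cells but little CAR, while its CD28-hinge counterpart works. Anyone ranking those receptors needs to see the protein from each, for example on a CD3ζ western blot. Your conclusion involves neither receptor abundance nor function, so it needs no blot.

Here is how I would run it.

1. Split each donor's activated cells between the two spins, with replicate wells. Keep some cells untransduced to set the staining background.
2. Hold the vector amount, cell density, plate coating, temperature and time since activation constant. Choose a vector dose that leaves room for improvement, because saturated transduction can hide a difference between spins.
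3. Culture the cells identically and harvest them on the same day, allowing your usual few days for marker expression.
4. Count the cells, then stain with the CD34 antibody and viability dye. Acquire every sample with the same cytometer settings.
5. Gate on live single cells. Set the CD34 boundary from that donor's untransduced sample and apply it to both arms.
6. Calculate 100 × live CD34-positive cells ÷ all live cells. Average the replicate wells, then compare the protocols within each donor so that donor variation does not obscure the effect.
7. Multiply each positive fraction by its live cell count. This tells you whether a higher percentage comes at the cost of recovering fewer transduced cells.

Adopt the spin that consistently gives the higher CD34-positive percentage with acceptable recovery. If they perform alike, take the shorter one.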